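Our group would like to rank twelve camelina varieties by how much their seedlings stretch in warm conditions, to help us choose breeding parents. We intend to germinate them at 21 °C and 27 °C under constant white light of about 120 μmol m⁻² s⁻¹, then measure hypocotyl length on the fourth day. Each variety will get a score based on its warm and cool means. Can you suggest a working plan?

Find out whether your lighting lets camelina respond before you rank anything. In Columbia Arabidopsis warmed from germination, bright constant white light nearly eliminates the extra elongation, largely through the blue-light receptor CRY1. The increase is around 20% at 100 μmol m⁻² s⁻¹ and around 150% at 10. Those values cannot be assumed for camelina, but if it behaves similarly, your planned ranking would rest on small differences that noise could easily reorder.

1. Choose a reference variety with plenty of seed. Germinate it at both temperatures, under your usual 120 and under 10, with the same lamps and constant illumination. The dim value is a starting point borrowed from Arabidopsis.

2. Measure the hypocotyls on day four. Record both mean lengths and the percent increase, which is 100 × (warm length / cool length − 1).

3. If the response at 120 is strong, keep your original design. If it is weak there and strong at 10, adopt the dim setting.

4. If neither works, or your breeding goal calls for bright light, run another pilot. One option is eight-hour days. The other is constant light at 100, with four days at 21 °C followed by four days in which half the seedlings are at 27 °C. Both give large responses in Arabidopsis and are worth trying in your crop.

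5. Grow all twelve varieties, with replication and randomized positions, in the setup that worked. Keep intensity, warming schedule and day length fixed, since changing any one may change the response.

6. Present the cool and warm lengths next to each score. A variety that is already tall in the cool can score low despite adding considerable length. Attach the growth conditions to the ranking, because the order may differ under other lighting.

Begin with the reference variety at two intensities, and hold back the full panel until you have a clear warm response.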